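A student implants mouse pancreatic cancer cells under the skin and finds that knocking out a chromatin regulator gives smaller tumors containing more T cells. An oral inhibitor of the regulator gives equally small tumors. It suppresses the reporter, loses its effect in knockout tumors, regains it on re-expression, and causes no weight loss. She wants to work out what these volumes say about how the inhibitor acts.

Write the volume ratio, R = mean intervention volume / mean control volume, as approximately D × A. Here A is the effect requiring adaptive immunity and D covers everything else.

A halving could arise from D = 1 and A = 0.5, or the reverse. Reporter, knockout and rescue controls cannot separate these, because either route can depend on the target. Weight measures neither.

Rag2-deficient mice lack T and B cells, which sets A to 1. Their R therefore estimates D, and A ≈ R(intact) / R(deficient). Measure both ratios for drug and knockout. Taking logarithms turns this quotient into a difference, so test the intervention-by-host interaction on log volumes.

Infiltration likewise reflects recruitment multiplied by leukocyte supply, and a circulating drug can reduce supply. That may explain why acriflavine can halve leukocytes where Ago2 deletion increases them, although the cause is unproven and findings vary. Check by counting CD45+ cells and subsets per milligram around day five and later, adding blood, spleen and treated knockout tumors if numbers fall.

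The inhibitor substitutes for deletion only when immune dependence and infiltration direction both agree.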